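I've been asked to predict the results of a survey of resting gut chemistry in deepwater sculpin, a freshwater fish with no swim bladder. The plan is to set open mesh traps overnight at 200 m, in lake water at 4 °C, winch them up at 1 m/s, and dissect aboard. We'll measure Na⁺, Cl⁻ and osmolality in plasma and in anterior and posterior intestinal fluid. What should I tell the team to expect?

Mesh gives no shelter, so water will rush past the animals all the way up, and it is very different from the fluid we want. Where retrieval can push the outside medium into a body cavity, the region nearest the entrance comes to resemble that medium. The resulting slope is easily read as physiology.

In marine fish angled from depth, a few minutes of ascent probably forces seawater into the intestine, even without a swim bladder. Anterior Na⁺, Cl⁻ and osmolality rise, Mg²⁺ falls, and the gut appears to be absorbing salt along its length. Our lake is dilute, so I'd expect the opposite error in salt: a watery anterior sample and a saltier posterior one. We might wrongly infer salt secretion or water uptake.

That is only a suspicion, since a trapped fish isn't pulled by its mouth. Still, quick dissection can't undo anything that enters during ascent, so I'll want resting values from recovered animals. We'll sample some aboard and move most straight into aerated lake water at 4 °C, provided they survive the lift. I'll borrow nine days as a first sampling point and add later dates to check for stability, with four days free of food and handling before each. If lake water is getting in, anterior fluid should be more dilute relative to plasma in the boat group, which I'll report as post-capture values.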